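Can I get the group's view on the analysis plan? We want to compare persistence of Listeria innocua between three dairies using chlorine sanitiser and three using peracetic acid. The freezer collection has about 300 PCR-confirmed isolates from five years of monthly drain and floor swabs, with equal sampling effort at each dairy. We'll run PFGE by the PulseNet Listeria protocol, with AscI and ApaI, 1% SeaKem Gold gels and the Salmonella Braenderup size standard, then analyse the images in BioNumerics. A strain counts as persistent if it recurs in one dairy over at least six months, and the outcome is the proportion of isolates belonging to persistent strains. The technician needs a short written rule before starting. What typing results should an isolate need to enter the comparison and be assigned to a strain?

The obvious rule would admit only isolates with complete patterns for both enzymes and define a strain by a match in both. Whether that is safe depends on what it would exclude.

Misidentification is a small concern, since the isolates are PCR-confirmed. Drift between gels is handled by normalising to the Braenderup standard, and sampling effort is equal across dairies. Band changes over five years could split a lineage, but a fixed matching criterion at least treats both sanitiser groups alike. Poor lysis and faint lanes should be largely random and resolve on repetition.

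Failure to digest is different. The protocol was standardised for L. monocytogenes, and Listeria lineages vary in their restriction and modification systems. Both enzymes recognise sites made entirely of G and C, and cytosine methylation can block them. Some L. innocua might therefore give a good pattern with one enzyme and uncut DNA with the other. Because that trait would be inherited, a two-enzyme requirement could remove every isolate of a resident strain. With about 50 isolates per dairy on average and only three dairies per sanitiser, one such loss could distort the comparison. This may not occur in the collection, but allowing for it costs little, and that justifies the following rule with good confidence.

An isolate enters the comparison if it gives an interpretable pattern with at least one enzyme on a gel with acceptable standards. Any failed digest is repeated once from a fresh plug alongside a control known to cut, and reproducible failure to cut is recorded as that enzyme's result. Isolates belong to the same strain when their patterns are indistinguishable for both enzymes, at a band tolerance fixed beforehand (typically 1.5%), or when they match with one and both reproducibly resist the other. Isolates giving no pattern with either enzyme stay on record as untypeable and are reported by dairy and date.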